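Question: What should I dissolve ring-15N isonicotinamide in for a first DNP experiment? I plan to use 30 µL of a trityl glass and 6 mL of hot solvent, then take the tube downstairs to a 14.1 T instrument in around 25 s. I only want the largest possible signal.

Best answer: You have an exchanging site that must hold its polarization outside a magnet. Being almost entirely unprotonated may not protect such a site, since relaxation can depend on fleeting encounters with protons as well as on the average state.

Your exposed ring nitrogen resembles that of nicotinamide, which can go dark during neutral transfer, possibly for that reason. A routine buffer might leave you dismissing a usable molecule. This is an analogy, however, and the nicotinamide result doesn't hold equally in all labs.

With nicotinamide, the lifetime improves all the way to pH 13 despite a pKa of 3.35, and ordinary water at pH 12–13 can suffice without a protective additive or transfer magnet. Heavy water doesn't fix the neutral case and can be worse in base. So test your isomer in ordinary water at final pH values near 7, 9, 11 and 13. For the highest, start from 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. Keep base out of the stock, watch for a hydrolysis peak, and pick whichever condition delivers most intact signal after the same trip.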